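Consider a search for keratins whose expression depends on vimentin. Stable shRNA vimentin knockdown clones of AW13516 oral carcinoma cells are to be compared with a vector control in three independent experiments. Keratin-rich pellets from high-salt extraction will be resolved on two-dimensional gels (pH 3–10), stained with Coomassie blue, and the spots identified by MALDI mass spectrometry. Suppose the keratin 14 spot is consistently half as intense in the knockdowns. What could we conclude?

We could conclude that the knockdown cells contain roughly half as much keratin 14 protein, given comparable loading, which makes it a good candidate for a keratin whose expression depends on vimentin.

Because the gels show only the pellet, we might wonder whether vimentin loss simply made keratin 14 more soluble. However, the soluble pool is normally only a few percent of a cell's keratin, so even doubling or tripling it would barely alter the spot. About half of the keratin 14 would have to wash out to explain this result. That would require extensive filament disassembly, which is implausible here because keratins form their own very salt-resistant filaments and do not need vimentin to assemble. Many epithelial cells have no vimentin at all.

The pellet is therefore a fair measure of abundance, the mass spectrometry establishes the spot's identity, and agreement across clones and experiments supports a reproducible decrease. Measuring keratin 14 mRNA would be the next step towards learning whether the regulation acts on the transcript or the protein.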